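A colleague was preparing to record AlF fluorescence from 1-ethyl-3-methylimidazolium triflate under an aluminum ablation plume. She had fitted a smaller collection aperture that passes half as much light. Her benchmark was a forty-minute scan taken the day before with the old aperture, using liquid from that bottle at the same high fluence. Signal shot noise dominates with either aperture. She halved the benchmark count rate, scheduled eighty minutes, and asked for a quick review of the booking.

A hasty review would get the booking wrong by a factor of ten or more, by seeing the word triflate and adding a penalty that her numbers already contain.

That penalty matters when a triflate signal is predicted from a different anion. Scaling a bistriflimide signal by simulated fluorine exposure suggests a modest drop, whereas the AlF yield falls to around a tenth or less. Such a plan has to be rebuilt from a measured triflate response.

Her benchmark, however, came from the very liquid she will use, at the same fluence. Whatever triflate does to the aluminum is already included in yesterday's count rate. The only change is optical, so simple proportion applies.

The expected signal ratio is r = 0.5. Under signal shot noise, equal signal-to-noise takes the benchmark time multiplied by 1/r, which gives 40 × 2 = 80 minutes. The steeper 1/r² rule belongs to measurements dominated by a fixed background, and hers is not one.

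The booking is correct, and she should run the scan as scheduled.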